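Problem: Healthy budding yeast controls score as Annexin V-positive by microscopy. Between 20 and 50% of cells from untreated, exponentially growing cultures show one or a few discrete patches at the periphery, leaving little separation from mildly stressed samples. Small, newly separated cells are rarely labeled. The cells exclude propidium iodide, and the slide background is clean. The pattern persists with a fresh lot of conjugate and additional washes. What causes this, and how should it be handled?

The likeliest cause is bud scars, which can expose phosphatidylserine in healthy cells. Scars form discrete patches on mothers, while new daughters have none, which fits your pattern.

Confirm this in your strain by counterstaining with Calcofluor White at about 5 to 10 micrograms per mL for five minutes, including single-stain controls. Image through the whole cell, looking for overlap with the bright chitin rings. Also try calcium-free buffer with 5 mM EGTA. Persistent signal is nonspecific, although its loss alone does not prove phosphatidylserine binding.

Annexin V cannot reliably cross an intact wall, so stain spheroplasts, titrating Zymolyase or lyticase in 1.2 M sorbitol and keeping sorbitol in all subsequent buffers. Choose the shortest digestion after which most cells lyse in water but still exclude PI in sorbitol, keeping scars visible. If control patches do not match scars, suspect local membrane damage and digest more gently.

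Score the percentage of PI-negative cells with at least one patch outside the rings, comparing stressed and untreated samples. Keep patches on solid chitin spots, because wounds also accumulate chitin. Simply subtracting the control percentage would miss new patches on mothers that already stain.

Count cells with a continuous or extended rim separately, using an acetic acid or peroxide-treated positive control. Stay with microscopy, since ordinary cytometry cannot distinguish scars from wounds, and support mild effects with colony survival.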